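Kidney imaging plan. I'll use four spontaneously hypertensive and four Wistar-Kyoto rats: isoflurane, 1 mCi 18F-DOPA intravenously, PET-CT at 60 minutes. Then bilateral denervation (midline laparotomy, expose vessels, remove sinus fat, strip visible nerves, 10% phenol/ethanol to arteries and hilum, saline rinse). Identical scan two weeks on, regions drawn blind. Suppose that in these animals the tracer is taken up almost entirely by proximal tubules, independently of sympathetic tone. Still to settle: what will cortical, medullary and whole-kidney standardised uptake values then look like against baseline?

If proximal tubules take up the tracer regardless of sympathetic tone, your 60-minute signal reflects delivery, tubular transport, metabolism and washout into urine. Losing the nerve terminals removes almost none of that, so any substantial change would have to come from another consequence of the operation.

The first candidate is the exposure and removal of sinus fat, which could alter tissue boundaries or leave inflammation that takes up tracer. However, the fat is a small volume with little activity, lying outside properly drawn parenchymal regions. Healing tissue at the hilum would have to rival the intense tubular signal to shift the kidney average, which is unlikely. Vascular spasm and the acute effects of handling should also have resolved by two weeks.

The second is lasting injury from phenol or dissection. A narrowed artery could reduce delivery, while a scarred ureter could retain radioactive urine and inflate the medullary value. Either could matter in an individual kidney, but these are occasional complications of a carefully applied and rinsed treatment. Marked asymmetry, a shrunken kidney or a dilated pelvis on your scans would flag them. Even normal pelvic urine spills into the medullary region at rat PET resolution, although that should mainly add scatter at both visits.

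I would expect cortical, medullary and whole-kidney standardised uptake values all to remain close to baseline in both strains, with no consistent fall and with the medulla the noisiest. Individual values might move by roughly 10 to 20% in either direction through ordinary rescan variation, and any baseline strain difference should largely persist. An unchanged scan would not mean that denervation had failed, so confirm that separately with renal noradrenaline content or tyrosine hydroxylase staining.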